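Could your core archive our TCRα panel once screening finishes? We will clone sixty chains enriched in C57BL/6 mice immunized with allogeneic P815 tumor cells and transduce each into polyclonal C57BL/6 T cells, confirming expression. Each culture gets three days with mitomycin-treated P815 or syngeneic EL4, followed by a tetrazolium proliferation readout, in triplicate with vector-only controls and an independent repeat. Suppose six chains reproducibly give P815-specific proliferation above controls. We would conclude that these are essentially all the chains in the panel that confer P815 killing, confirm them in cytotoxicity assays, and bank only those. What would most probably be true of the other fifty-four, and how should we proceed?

Before deciding what to archive, I would ask what a negative in this screen means. Confirmed expression removes failed transduction as an explanation, EL4 controls for general activation, and the repeat limits chance findings. Mitomycin should keep tumor growth from dominating, although arrested cells still reduce tetrazolium. So I would expect your six hits to be real responses.

The negatives are harder to interpret. Each introduced alpha chain pairs with many endogenous beta chains, and only a fraction of those pairs may recognise P815. Meanwhile, polyclonal C57BL/6 cells already respond to its H-2d molecules, so the vector control has a response of its own. A useful chain could add too little metabolic signal to stand out.

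More fundamentally, killing and proliferation have different requirements. An activated cytotoxic cell can kill after brief recognition of very little antigen, whereas sustained division needs stronger signalling and support from costimulation or IL-2, which tumor stimulators may supply poorly. Your cells will presumably have been activated for transduction, so they may kill well without expanding further. Killing could even lower the tetrazolium reading by removing metabolically active P815 cells. Repeating the screen would reproduce these misses, and testing only the six for cytotoxicity could never reveal them.

I therefore expect the other fifty-four to include additional chains that confer P815 killing, although many will probably be inactive bystanders or need their original beta partner. I am fairly confident that six would be an undercount, but cannot say by how much.

Please archive all sixty as plasmids or glycerol stocks, which takes little space. Then run the whole panel through a direct killing assay, such as luciferase-labelled P815 at several effector-to-target ratios, keeping your EL4 and vector controls. Let that result decide which chains you call killers, and record proliferation as a separate property.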